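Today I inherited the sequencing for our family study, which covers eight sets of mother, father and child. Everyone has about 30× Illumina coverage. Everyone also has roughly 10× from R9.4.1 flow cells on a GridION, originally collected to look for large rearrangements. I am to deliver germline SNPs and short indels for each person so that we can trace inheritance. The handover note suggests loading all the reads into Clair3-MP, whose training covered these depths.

Nanopore reads come from changes in current as DNA passes through a pore, and R9.4.1 pores judge the length of single-base runs poorly. With only ten reads at a site, I will often see several competing indel alleles in repeats. These can muddy a clean Illumina genotype even for a model trained on this mixture. I should expect around three times the error from combining, mostly at the expense of indels. The family design offers no protection, because each person is called separately.

So I will verify everyone's depths and call small variants from Illumina alone, keeping the long reads for rearrangements. I would reconsider for anyone below about 15× Illumina, or if we reached about 30× Nanopore and needed SNPs or duplicated genes.

Findings differ among labs, so I need my own check. I will downsample a truth genome absent from training to our depths, call each platform and the combination, and score SNPs and indels separately. I will switch only if (1 − joint F1)/(1 − best single-platform F1) falls below one for the variants we need.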